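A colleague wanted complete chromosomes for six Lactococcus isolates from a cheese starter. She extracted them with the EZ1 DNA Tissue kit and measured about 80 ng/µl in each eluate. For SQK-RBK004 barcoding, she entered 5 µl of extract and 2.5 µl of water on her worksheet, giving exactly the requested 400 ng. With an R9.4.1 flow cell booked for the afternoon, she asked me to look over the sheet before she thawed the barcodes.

Read yield from a rapid library depends on the liquid carrying the DNA as well as on its mass. EZ1 elution buffer is reported to inhibit the preparation above 2 µl per reaction, possibly through its sodium azide. Her arithmetic is correct, but it brings in two and a half times that volume, and a good concentration reading gives no warning.

I recommended changing every row to 2 µl of extract plus 5.5 µl of nuclease-free water. That supplies 160 ng. Since chromosomes can close from roughly 125 ng, missing the kit's target is the smaller risk, and cleaning all six extracts would add work with no expected benefit.

After sequencing, she should inspect each barcode, aiming for 50× or better. Closure becomes doubtful below about 30×, or with a read N50 under roughly 3 kb, and repeats can defeat even good data. I added that the volume limit is not firmly established. She could check it by giving separate barcodes to 2 µl, 5 µl and a bead-cleaned aliquot of one eluate.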